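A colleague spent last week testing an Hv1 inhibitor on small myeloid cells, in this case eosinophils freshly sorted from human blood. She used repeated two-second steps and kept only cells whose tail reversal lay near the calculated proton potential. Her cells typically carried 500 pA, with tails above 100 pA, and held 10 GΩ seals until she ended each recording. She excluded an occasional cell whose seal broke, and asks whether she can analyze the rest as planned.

Keep the step protocol and the reversal criterion, and go ahead with the analysis. The criterion becomes harmful when proton current is so small that residual leak competes with the tails. This happens in monocytic suppressor cells from mouse tumors, which often yield less than 100 pA in total and seem to withstand long pulses badly. There, genuine recordings fail, and it is better to use individually leak-subtracted ramps, with pH shifts and ClGBI establishing identity.

Her cells are also small and freshly sorted, but their tails exceed 100 pA, while a 10 GΩ seal passes only about 7 pA at −70 mV. The recordings also last as long as she needs. Her exclusions reflect broken seals, and changing to ramps would sacrifice information about selectivity and kinetics.

She should measure leak-subtracted current at the end of a fixed step, divide the plateau value in inhibitor by baseline, and compare that fraction with vehicle at matching times. She should also compare reversal before and during treatment, since a change in internal pH could imitate inhibition.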